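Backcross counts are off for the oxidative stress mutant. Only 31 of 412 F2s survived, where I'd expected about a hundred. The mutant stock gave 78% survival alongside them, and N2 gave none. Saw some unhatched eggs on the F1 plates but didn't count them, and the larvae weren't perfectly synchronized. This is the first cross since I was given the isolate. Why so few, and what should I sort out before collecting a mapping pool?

My best bet is that full resistance needs more than one locus, since the isolate may still carry modifiers. First, though, lower your expectation: at 78% survival, one recessive locus predicts about 80 survivors, and two required unlinked recessives predict about 20. Your 31 could fit a main locus plus an enhancer, but one count can't establish that.

The next possibility is that homozygotes are lost before scoring, through a linked deleterious mutation or a rearrangement. Count hatching from timed lays of F1s and both parents. Explaining the shortfall takes roughly one dead egg in six, while well over half dying only in F1 broods suggests a translocation. Further backcrossing can remove a linked passenger, but a rearrangement may stay with the phenotype and blur the mapping.

Staging could also contribute, because stress survival varies with age and homozygotes may lag behind their siblings. Repeat with a two-hour egg lay and pick matched stages. Check the cross direction too: with N2 mothers, any self progeny mistaken for F1s would dilute your survivors. Use marked males or genotyping to verify F1s, and score their broods separately.

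The most informative test is to single about 20 survivors and 60 untreated F2s, then assay their progeny alongside both parents and F1s. About a quarter of untreated families being as resistant as the stock indicates one locus, with staging or a maternal effect explaining the original count. About one in sixteen suggests two loci if hatching is normal, and reproducibly intermediate families suggest modifiers. The survivors' broods tell you whether your selection breeds true.

Hold off on the pool until then, and meanwhile freeze the original isolate and backcross a strongly resistant line again. Build the pool from about 50 retested F2 families, keeping each separately as well. If two loci persist, go ahead anyway, since bulk sequencing should show both peaks.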